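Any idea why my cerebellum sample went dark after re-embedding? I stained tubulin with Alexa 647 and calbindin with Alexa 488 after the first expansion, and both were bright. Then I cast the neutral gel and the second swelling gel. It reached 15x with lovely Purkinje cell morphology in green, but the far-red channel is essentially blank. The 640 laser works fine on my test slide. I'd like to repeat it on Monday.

The Alexa 647 was almost certainly destroyed during polymerization. It is a cyanine dye, very vulnerable to the radicals from APS and TEMED, and yours went through two castings. Alexa 488 tolerates them much better, which explains the good green channel.

For Monday, keep the calbindin staining as it is and swap the tubulin secondary for ATTO 647N or CF633, at your usual dilution and with the same anchoring. Alexa 546 or 568 also works if you can use the red channel. Avoid Cy5, which has the same weakness. Expect some dimming regardless, since going from 4x to 15x dilutes the label about fiftyfold.

If Alexa 647 is all you have, apply it after the last casting and any cleavage step. Staining that late takes longer, so allow at least overnight per antibody and wash thoroughly.

You may also be able to rescue this sample. Equilibrate an offcut in PBS, block it, add fresh secondary at about 1:200 overnight, then wash and re-expand. If the signal returns, the primary is still there. If not, try fresh primary followed by secondary.

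On the repeat, image an offcut after the neutral gel. If even a stable dye disappears, or fades only after cleavage, suspect that the antibodies are washing out and anchor them with AcX after staining.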